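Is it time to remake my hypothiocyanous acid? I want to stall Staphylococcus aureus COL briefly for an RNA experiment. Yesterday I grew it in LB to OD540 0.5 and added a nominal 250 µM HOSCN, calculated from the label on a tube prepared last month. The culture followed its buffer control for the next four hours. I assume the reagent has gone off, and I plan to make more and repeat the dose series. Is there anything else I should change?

Remaking it is the right move. A good stock can appear inactive when COL is growing in RPMI with iron and glutamine, where even 250 µM has little effect on growth, although that medium would seem less likely to quench it than broth. You used LB, however, where that dose should stop growth for roughly two hours at your cell density. The medium gives you no reason to doubt the ordinary explanation, which is that an unstable reagent decayed in storage.

Keep your culture conditions and repeat the work as planned.

1. Make HOSCN with lactoperoxidase immediately before use, then pass it through a filter that retains the enzyme.
2. Measure how much 2-nitro-5-thiobenzoate it bleaches. In a 1 cm cell, ΔA412 × dilution factor / (2 × 14,150) gives moles per liter. Assaying the old tube alongside it will test your diagnosis directly.
3. Raise three independent cultures in LB and portion them out when OD540 reaches 0.5. Avoid overshooting, as additional cells clear the oxidant faster.
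4. Apply single additions of 0, 95, 135, 175, and 250 µM, calculated from the new measurement. Use buffer to make every addition the same size.
5. Monitor growth for another four hours. You should see about an hour's delay near 135 µM and a longer one at the top of the range, followed by growth at the usual rate.
6. Settle on a concentration that still holds the cells back when you collect them. For collection at 30 minutes, about 175 µM is suitable.
7. Make sure that viable counts at collection are at least as high as before exposure, because a recovering curve can mask some cell death. Also confirm that the HOSCN reductase gene *merA* is strongly induced before paying for sequencing.

Treat those delays as approximate guides, since the supporting evidence is limited, and let your new curves decide the final dose. Titrate again if you later change the strain, density, or medium.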